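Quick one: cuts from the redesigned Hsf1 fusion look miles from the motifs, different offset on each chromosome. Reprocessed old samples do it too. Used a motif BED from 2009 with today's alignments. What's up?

That's almost certainly a genome build mismatch between the 2009 BED and your alignments. Insertions and deletions between assemblies shift coordinates by different amounts on each chromosome, and since the old samples do it too, there's no reason to blame the new fusion.

To confirm, pull the sequence under a few dozen BED intervals from your alignment FASTA with bedtools getfasta. If the builds differ, most won't contain a heat shock element. If this is budding yeast, the BED is probably on sacCer1 or sacCer2, while you're likely aligning to sacCer3, which came out in 2011.

The cleanest fix is to rescan that same FASTA with FIMO and the JASPAR Hsf1 matrix, starting at a p-value threshold of 0.0001. If you need the original curated sites, use liftOver with the matching chain file and check what fails to map. Don't subtract an offset per chromosome, since the shift also changes along each one. Check that your gene annotations and blacklist are on the same build while you're there.

Then replot fragment ends around the motifs, which should show a protected centre with cuts on either side. If the BED turns out to match your FASTA, compare chromosome lengths in the BAM header with that FASTA, as the aligner may be using an index from another build.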